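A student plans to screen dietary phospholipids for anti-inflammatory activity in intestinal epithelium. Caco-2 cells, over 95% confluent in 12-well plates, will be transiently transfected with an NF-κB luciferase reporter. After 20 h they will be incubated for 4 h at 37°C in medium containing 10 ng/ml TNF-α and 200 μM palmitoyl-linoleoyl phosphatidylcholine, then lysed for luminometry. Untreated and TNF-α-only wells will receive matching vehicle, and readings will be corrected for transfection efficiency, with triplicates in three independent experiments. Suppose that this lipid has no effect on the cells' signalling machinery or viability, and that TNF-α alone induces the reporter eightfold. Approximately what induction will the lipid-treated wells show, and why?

Since the lipid leaves signalling and viability unchanged, it could lower the response only by reducing the TNF-α available to the receptors. It is in large molar excess, so sequestration in the medium is worth considering. However, phosphatidylcholine disperses as bilayer vesicles with no net charge, and TNF-α is a soluble, folded trimer with little affinity for such surfaces at neutral pH. This long-chain lipid is also not a detergent that would unfold it. The cells should therefore receive essentially the full 10 ng/ml, while vehicle and transfection differences are already controlled. The lipid-treated wells will show approximately eightfold induction over untreated cells, the same as TNF-α alone within experimental error.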